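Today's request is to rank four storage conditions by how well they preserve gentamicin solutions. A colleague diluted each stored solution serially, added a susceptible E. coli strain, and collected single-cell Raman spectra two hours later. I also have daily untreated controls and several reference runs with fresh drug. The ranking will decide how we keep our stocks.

I should find each solution's endpoint by letting individually classified cells vote. Near that endpoint, gentamicin can push the same bands up in some cells and down in others, leaving others unmoved. Means or linear models could make good stock look degraded.

I'll subtract the day's control mean from each spectrum, train a radial-kernel classifier on untreated versus inhibited reference cells, and rank solutions by the greatest dilution where most cells register an effect. Gaps of one doubling may be noise, and this use is untested, so I'll confirm by overnight growth.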